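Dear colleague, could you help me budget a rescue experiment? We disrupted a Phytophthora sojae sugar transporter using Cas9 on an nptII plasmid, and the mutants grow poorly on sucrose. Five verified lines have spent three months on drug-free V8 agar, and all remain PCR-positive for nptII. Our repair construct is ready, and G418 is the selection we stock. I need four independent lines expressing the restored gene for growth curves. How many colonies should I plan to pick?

That depends first on your recipient. A partly silenced nptII copy produces many false positives, which would wreck any budget. A fully silent copy gives negligible background and still lets fresh nptII work, so your PCR results exclude nobody.

Plate all five on 50 μg/ml G418 beside wild type and a resistant line, and drop any showing even slight growth. Among the rest, require undetectable nptII transcript by RT-PCR, with actin and resistant-line controls. Since the evidence for reuse is narrow, also check that plasmid-free protoplasts regenerate well without drug but form no colonies with it. Persistent background calls for another selection, such as oxathiapiprolin.

Give your repair construct synonymous changes at the old guide sites, as Cas9 may persist, and introduce it with fresh nptII plasmid. Select at the same dose, purify through single zoospores, genotype, and compare transporter transcript with wild type at its normal stage of expression.

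From that first batch, calculate colonies needed as 4 ÷ (fraction correctly edited × fraction of those expressing). Measure both fractions, because correct replacements can be silent.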